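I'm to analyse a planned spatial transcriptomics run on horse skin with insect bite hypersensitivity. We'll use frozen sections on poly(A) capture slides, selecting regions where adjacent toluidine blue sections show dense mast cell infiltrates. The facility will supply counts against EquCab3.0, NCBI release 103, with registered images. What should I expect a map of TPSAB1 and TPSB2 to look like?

Having too few mast cells under the spots would be the usual fear, but selecting regions by staining takes care of that.

What I can't take for granted is the link between a sequence and its label. An imperfect annotation can give a locus an unrelated gene's name, and every instrument whose reads pass through that file will repeat the error.

In horse lavage data using this reference, tryptase appears to sit under RET. Changing to skin and slides leaves the annotation untouched, so I suspect I'll get an empty map or a missing-feature warning. I could wrongly blame permeabilisation, and even read patches of RET as a neural signal.

To settle it, I'll find mast cell regions from the staining together with MS4A2 and FCER1A, then rank their enriched genes and look for incongruous names. Spots mix cell types, so overlap alone won't establish identity. I'll translate the reference's RET entry and compare it with human tryptases. It should align closely, retain the catalytic histidine, aspartate and serine, and run to about 275 residues, a quarter the length of real RET. If it does, I'll map that feature under the caption "tryptase (annotated as RET)".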